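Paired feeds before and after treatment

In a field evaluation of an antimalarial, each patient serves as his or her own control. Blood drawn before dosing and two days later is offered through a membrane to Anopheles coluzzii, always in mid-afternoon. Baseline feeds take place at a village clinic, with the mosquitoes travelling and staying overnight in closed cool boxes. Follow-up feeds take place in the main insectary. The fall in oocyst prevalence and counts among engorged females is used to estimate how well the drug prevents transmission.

Pairing removes differences between patients, but here it leaves the baseline mosquitoes in darkness and the follow-up mosquitoes under room lights. Females kept dark from shortly before a meal until the next morning tend to have higher Plasmodium falciparum prevalence and more oocysts. A fixed appointment time and equally full abdomens do not cancel this, so the drug's benefit may be overstated.

The remedy is to reproduce the same light history at each visit. Enclose the mosquitoes three hours ahead, shield the cups with foil during the feed, and keep them in opaque boxes for about 18 hours before returning them to a 12:12 cycle. Do this in the insectary too, where no transport is needed, and log temperature and humidity within the boxes. Where possible, hold both visits at one site. If site and lighting always change with visit, analysis cannot disentangle them from treatment.

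The effect rests on one laboratory's colony and parasite strain. Check it for patient isolates by feeding several baseline samples to both dark and lit cups.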